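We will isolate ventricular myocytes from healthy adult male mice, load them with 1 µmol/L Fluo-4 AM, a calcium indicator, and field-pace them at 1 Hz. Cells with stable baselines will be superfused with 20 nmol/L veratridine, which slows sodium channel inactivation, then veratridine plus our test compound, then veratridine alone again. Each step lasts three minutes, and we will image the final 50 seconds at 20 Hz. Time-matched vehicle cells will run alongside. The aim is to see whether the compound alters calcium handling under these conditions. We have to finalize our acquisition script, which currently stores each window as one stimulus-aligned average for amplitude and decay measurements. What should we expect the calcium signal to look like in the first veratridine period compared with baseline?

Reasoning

Slowing sodium channel inactivation lets extra sodium enter with every beat and prolongs the action potential. As sodium accumulates, sodium-calcium exchange removes less calcium, so the sarcoplasmic reticulum loads more heavily. That points toward taller transients, possibly with a slower tail and higher diastolic fluorescence. Although 20 nmol/L is a low dose, veratridine favors open channels, and about 130 paced beats precede imaging, giving a small influx time to add up.

The response need not stay uniform, though. Mouse myocytes already run with high intracellular sodium and well-filled stores, so further loading can trigger spontaneous release, while persistent inward current can produce afterdepolarizations. Some beats could then carry shoulders or second peaks, with waves or extra transients between stimuli. An event occurring on five of fifty beats shrinks to a tenth of its size in the average, and further if its timing varies. It can also deplete the store and weaken the next beat. We could therefore read irregular release as slow decay or reduced amplitude, and its suppression by our compound as faster calcium removal.

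Sampling at 20 Hz gives a frame every 50 milliseconds. That blunts the peak, but is adequate for comparing decays and detecting secondary events lasting hundreds of milliseconds. Bleaching, dye loss and rundown should also affect the time-matched vehicle cells, and the return to veratridine alone helps separate drift from drug action. Neither issue calls for a redesign.

Our forecast is for modestly larger, longer transients, with a real risk of intermittent second peaks and unstimulated releases in some cells. We can be fairly confident about increased loading, but much less sure how often irregular beats will occur at this dose. Since averaging would erase that information permanently, the script should save every full 50-second trace with its stimulus times. We should then count irregular events separately and average only the regular beats for amplitude and decay.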